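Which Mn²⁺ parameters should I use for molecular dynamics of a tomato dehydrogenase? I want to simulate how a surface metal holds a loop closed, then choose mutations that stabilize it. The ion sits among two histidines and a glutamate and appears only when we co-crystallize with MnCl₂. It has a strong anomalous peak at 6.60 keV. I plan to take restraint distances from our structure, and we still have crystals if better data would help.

Check the site for zinc before choosing parameters. Zinc that nobody added can dominate a site like yours despite its dependence on MnCl₂, and a peak at 6.60 keV does not exclude that. Your distances could be averages over two metals, and the error would carry into the loop simulations and mutation choices.

Take emission spectra near 12 keV from crystals grown with and without the salt. Then measure one crystal at low dose at 6.50, 6.60, 9.60 and 9.70 keV, also straddling the edge of any other metal detected. With identical phases and resolution, convert the anomalous peaks to A = f″(S) × site peak / mean sulfur peak, using 0.8 for the lower pair and 0.4 for the upper. The rough occupancies are q(Mn) ≈ [A(6.60) − A(6.50)]/3.4 and q(Zn) ≈ [A(9.70) − A(9.60)]/3.4.

If sound data show only manganese jumping, proceed with Mn²⁺. If both jump, simulate each metal separately with its own standard distances. Until then, treat the identity as provisional. Neither outcome tells you which metal binds in the plant.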